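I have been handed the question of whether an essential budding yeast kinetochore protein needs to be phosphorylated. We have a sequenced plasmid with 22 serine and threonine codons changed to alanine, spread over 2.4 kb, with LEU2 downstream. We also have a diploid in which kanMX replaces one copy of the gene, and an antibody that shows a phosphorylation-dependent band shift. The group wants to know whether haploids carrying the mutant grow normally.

The usual approach is to transform the linear allele, confirm marker exchange and junctions, sporulate, and score growth, but none of that proves that all 22 changes survived. Those checks locate the marker, and the plasmid sequence verifies only my input. The other chromosome still carries wild-type sequence that could erase substitutions through recombination or repair. The mechanism and frequency are unsettled, so I must check my own strains. Losses favor normal growth, and if the full mutant is lethal, only reverted or otherwise rescued haploids will survive.

1. Before interpreting growth, I will amplify and sequence the entire gene from genomic DNA of haploids from several independent transformants. I will read all 22 positions, especially those near fragment ends or far from LEU2. Mixed peaks would suggest an extra wild-type copy.
2. I will check tetrads for four viable spores and 2:2 marker segregation. If Leu+ spores die, I will sequence the parent's integrated allele, which may be the complete mutant.
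3. I will label each strain by its actual substitutions. Reverted sites are untested, and reversion does not show that they matter.
4. If sites keep reverting, I will put the full allele with its native promoter on a centromeric plasmid, which needs no integration. I will transform the deletion diploid, sporulate, recover haploids with both deletion and plasmid, and resequence. Because copy number varies, my control will be the wild-type gene on the same vector.
5. Using at least three independent samples, I will divide shifted signal by the protein's total signal and normalize to wild type on the same gel. This is only a proxy for phosphorylation, and some shift may persist.
6. I will examine mitotic timing, localization, and backgrounds lacking parallel pathways.

If a verified strain grows normally, phosphorylation at the confirmed sites is unnecessary under my conditions, although unmapped sites may still matter.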